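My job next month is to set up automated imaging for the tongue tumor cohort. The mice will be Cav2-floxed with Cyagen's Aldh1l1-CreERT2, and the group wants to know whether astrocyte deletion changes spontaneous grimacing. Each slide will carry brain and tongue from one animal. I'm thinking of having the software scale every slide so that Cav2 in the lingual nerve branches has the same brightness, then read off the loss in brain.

That scaling would erase a real difference. Cav2 falls in tongue nerves with this driver, probably from deletion in Schwann cells, so I'd be brightening the knockouts and hiding some of their brain loss. I need Cre-negative floxed littermates with matching tamoxifen and tumors in each staining run. I'll fix the exposure settings and compare each tissue with its counterpart in those controls. Since the nerves count as affected, I can't pin grimacing on astrocytes either. My report will assign any change to the whole Aldh1l1-expressing population.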